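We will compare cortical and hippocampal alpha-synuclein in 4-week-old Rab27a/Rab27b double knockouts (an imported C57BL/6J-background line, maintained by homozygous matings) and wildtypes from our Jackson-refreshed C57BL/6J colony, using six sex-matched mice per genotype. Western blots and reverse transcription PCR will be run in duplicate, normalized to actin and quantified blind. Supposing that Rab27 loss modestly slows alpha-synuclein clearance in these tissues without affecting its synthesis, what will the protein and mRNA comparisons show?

If the strains differed only in Rab27, you would see modestly more protein in the knockouts and unchanged mRNA. Your colonies have separate histories, though, and homozygous matings preserve whatever else the imported line carries. Random drift would rarely matter much, but here there is a specific hazard. The C57BL/6JOlaHsd substrain, widely used in Europe and often described simply as C57BL/6J, has a deletion removing Snca, the alpha-synuclein gene, and the neighbouring Mmrn1. These mice look normal, and Jackson's C57BL/6J has both genes intact.

The background label cannot tell you whether your line inherited this deletion, but it is a realistic possibility for an imported line, and it would overwhelm your effect. You would find no alpha-synuclein protein or mRNA in either region of the knockouts, with normal actin and normal wildtype signals. Slower clearance could not explain that.

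The outcome therefore depends on a genomic PCR for Snca, which I would run before collecting brains. If the gene is intact, expect slightly higher protein with unchanged mRNA, although six mice per group may struggle to resolve it. If it is deleted, cross to your Jackson stock, select for intact Snca, and compare littermates.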